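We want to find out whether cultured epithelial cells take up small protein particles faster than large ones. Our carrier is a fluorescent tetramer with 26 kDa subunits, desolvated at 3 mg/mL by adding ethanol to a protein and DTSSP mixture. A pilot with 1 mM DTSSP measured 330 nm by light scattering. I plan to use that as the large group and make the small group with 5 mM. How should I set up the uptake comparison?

Raising the crosslinker to get the small group assumes that it halts growth, but DTSSP present during desolvation can increase diameter as its dose rises. Your groups could end up reversed, with neither one small.

Make the small group without DTSSP in the ethanol step. Pellet those particles, sonicate them into PBS, and fix with 5 mM DTSSP for an hour at 4 °C before quenching with Tris and washing. Check that enough protein survives redispersion.

For the large group, hold ethanol at four volumes and try several early doses. The excess per subunit is DTSSP (mM) × 26 ÷ 3, or about ninefold at 1 mM. Give these particles the same final fixation. The trend rests on a single protein, so calibrate with independent batches.

Assign groups by measured diameter, exclude clumping by electron microscopy, and recheck size in culture medium. Then dose equal protein masses, correct for each batch's brightness, and follow uptake over time. Report that the groups differ in crosslinking history too, since that could also affect uptake.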